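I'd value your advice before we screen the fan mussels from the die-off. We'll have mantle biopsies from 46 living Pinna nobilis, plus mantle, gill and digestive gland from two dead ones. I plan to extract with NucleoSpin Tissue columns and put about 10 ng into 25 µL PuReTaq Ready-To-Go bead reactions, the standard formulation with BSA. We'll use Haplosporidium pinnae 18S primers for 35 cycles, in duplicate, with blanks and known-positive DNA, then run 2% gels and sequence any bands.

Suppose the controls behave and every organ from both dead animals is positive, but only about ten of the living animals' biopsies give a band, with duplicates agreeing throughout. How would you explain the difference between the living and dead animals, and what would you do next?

I find it helpful to follow the parasite. Haplosporidium pinnae multiplies in connective tissue and haemolymph spaces and sporulates in the digestive gland. By the time its host dies, it has usually spread widely, so almost any piece of tissue will contain it. Earlier on, a small mantle snip may contain few parasites or none. With roughly ten thousand host genomes in 10 ng and a multicopy target, I would expect to detect established mantle infection but miss some early cases.

Next I follow its DNA into the tube, where mollusc mucus and pigments might inhibit amplification. Clean positive-control DNA wouldn't reveal that, and duplicates would fail together. However, the extracts are column-purified, the input is small and the beads contain BSA. The dead animals' mantle and even digestive gland, usually the more troublesome tissue, also amplified. Their heavy loads could mask mild inhibition, but wholesale failure in about 36 biopsies seems unlikely.

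I also wonder about the wait after sampling, but the parasite needn't survive to be detected. Promptly frozen or ethanol-preserved biopsies should retain better DNA than carcasses do, so degradation would tend to produce the opposite pattern.

I would therefore read the difference as biological. The dead animals had advanced, disseminated infection, while about 22% of the living have detectable mantle infection and the rest are uninfected or infected too lightly or locally to detect. That makes 22% a minimum estimate for the sampled animals, and it doesn't show that the others are resistant.

Next I would confirm the bands by sequencing, then follow the living animals' survival and resample the negatives in several weeks, ideally by qPCR. Spiking a few negative extracts with a low target dose is a cheap confirmation before treating any as clean. I would also examine any sufficiently fresh carcasses by histology and test for mycobacteria, since PCR positivity alone doesn't establish the cause of death.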